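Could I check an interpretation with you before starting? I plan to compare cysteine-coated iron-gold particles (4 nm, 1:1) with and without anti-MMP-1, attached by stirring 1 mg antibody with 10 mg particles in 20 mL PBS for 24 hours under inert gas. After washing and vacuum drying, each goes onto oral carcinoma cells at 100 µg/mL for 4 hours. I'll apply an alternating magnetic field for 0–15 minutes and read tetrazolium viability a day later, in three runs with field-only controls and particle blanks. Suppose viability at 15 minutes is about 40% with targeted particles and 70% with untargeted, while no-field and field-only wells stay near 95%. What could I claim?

I start with what differs between the particles besides recognition of MMP-1. Attaching antibody could change their magnetization, and field-only controls would not cancel that. But stirring in PBS under inert gas is mild treatment for an alloy core. Even complete attachment makes antibody only about 9% of the mass, slightly reducing the metal dose at 100 µg/mL. That dilution, like any surface oxidation, should weaken heating. Explaining a rise in viability loss from about 25 to 55 points would need an appreciable change in the opposite direction, so I think this is unlikely.

A protein coat could also change clumping after drying, settling and nonspecific uptake. Those effects would not cancel against cysteine-only particles, and a roughly twofold change in cell-associated dose could matter. The conjugate would still be the more effective preparation, but I would need isotype IgG particles or antigen competition to attribute its advantage specifically to MMP-1 binding.

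Then I wonder whether to call the effect hyperthermia. Even at a generous 100 W/g, this concentration supplies roughly 9 J/mL in 15 minutes, or about 2 °C before heat losses. Any injury therefore probably depends on particles on or inside cells, and I would not claim that the medium reached hyperthermic temperatures without measuring it. This limits the mechanism I can name, while the controls near 95% still show that both particles and field are needed, and the blanks cover direct optical interference.

You could claim that anti-MMP-1 conjugation enhances field-dependent loss of metabolic viability in these cells, leaving about 40% versus 70% at 15 minutes, with little toxicity from particles or field alone. Greater antibody-mediated binding or uptake is the likeliest explanation, and altered magnetism is an unlikely one. I would describe the result as consistent with MMP-1 targeting in vitro, with antigen specificity and selectivity over normal cells still untested.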